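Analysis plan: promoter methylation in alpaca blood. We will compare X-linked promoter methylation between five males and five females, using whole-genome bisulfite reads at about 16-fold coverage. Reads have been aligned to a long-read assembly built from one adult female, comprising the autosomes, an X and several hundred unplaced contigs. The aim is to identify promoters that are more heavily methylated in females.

Sequence labelled X can really be Y when a male supplied the assembly's DNA, even if no Y is listed. Our reference animal was female and had no Y to misplace, so we will use the chromosome assignments without screening for such blocks.

We will apply standard mapping-quality and coverage filters, calculate each promoter's methylated fraction per animal, and test for sex differences with animals as replicates, controlling the false discovery rate at 5%. Pseudoautosomal promoters will be reported separately from X-specific ones, as usual.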